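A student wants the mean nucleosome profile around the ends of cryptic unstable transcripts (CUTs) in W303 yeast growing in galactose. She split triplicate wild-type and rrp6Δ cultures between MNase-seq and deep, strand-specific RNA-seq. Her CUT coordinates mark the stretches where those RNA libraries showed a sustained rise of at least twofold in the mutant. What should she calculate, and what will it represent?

Nucleosomes shield DNA from MNase, so normalised fragment coverage estimates occupancy. Let c(i, x) be that coverage at distance x from the end of transcript i, oriented in the direction of transcription. For N transcripts, the mean is M(x) = Σ c(i, x)/N.

Suppose a fraction f of the entries lack the defining response to Rrp6 loss. If their mean profile is U(x), and that of true CUTs is T(x), then M(x) = (1 − f)T(x) + fU(x). The distortion is therefore f[U(x) − T(x)]. It matters when a list inherited from another platform or condition includes stable transcripts, which bring their own 3′ depletion. Such a list needs retesting and splitting.

Here, every entry was selected for that very response, using sensitive, replicated data from the same cultures. Thus f is close to zero, M(x) estimates T(x), and retesting would merely repeat the selection.

She should calculate M(x) over her entire set, in unscaled 500 bp windows around each end. Because variable termination smears the average, a flat 3′ curve would mean only that there is no well-defined depleted region.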